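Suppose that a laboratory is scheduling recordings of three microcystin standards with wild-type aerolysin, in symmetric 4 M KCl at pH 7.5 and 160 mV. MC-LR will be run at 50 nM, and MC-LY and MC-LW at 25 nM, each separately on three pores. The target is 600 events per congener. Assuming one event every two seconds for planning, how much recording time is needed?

The timetable rests on one loading of each compound, and two are distinctly hydrophobic. Such substances sometimes yield less signal as their concentration climbs. Detergent-like compounds, for instance, can seem to bind bacterial lipids less at high doses, probably because mixed clusters dim the reporting dye.

That reversal requires an excess. Aerolysin captures microcystins so well, and retains them so long, that 2 µM MC-LR or just 50 nM MC-LY or MC-LW can give two-level blockades that often persist, especially at lower voltage. Here, however, 50 nM and 25 nM are the respective working concentrations, and 160 mV keeps the hydrophobic pair from lingering too long.

Ordinary arithmetic therefore applies. At the assumed rate, 600 events take twenty minutes, or about seven minutes per pore. Schedule nine such recordings at the stated settings, a little over an hour in all, plus the usual time for blanks and pore insertion.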